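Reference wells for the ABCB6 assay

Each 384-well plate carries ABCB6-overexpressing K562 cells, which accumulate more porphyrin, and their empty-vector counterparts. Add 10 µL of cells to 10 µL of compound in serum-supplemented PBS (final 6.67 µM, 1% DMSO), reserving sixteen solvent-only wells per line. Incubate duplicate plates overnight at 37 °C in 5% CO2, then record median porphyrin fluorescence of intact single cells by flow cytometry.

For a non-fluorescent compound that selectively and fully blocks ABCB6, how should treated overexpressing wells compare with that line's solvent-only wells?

Let's start with what sets the signal. Porphyrin fluorescence reflects production minus conversion to haem, export and dilution by growth. Overexpressing ABCB6 raises that pool, so blocking it should remove the extra contribution while leaving basal synthesis running.

We should ask whether 1% DMSO could obscure this. That is about 140 mM, enough to affect growth or haem metabolism modestly, but K562 cells generally tolerate it overnight. The solvent-only wells receive the same amount for the same time, and we measure the median of intact single cells, so modest cell loss does not itself lower the reading. To change the answer, DMSO would have to erase most of the difference between the two lines. That is unlikely, and the sixteen reference wells per line would reveal it.

Next we compare clearance with incubation time, because a blocker does not destroy porphyrin already present. We have roughly 16 hours, and serum albumin provides an external sink while ferrochelatase consumes protoporphyrin inside. As rough illustrations, a four-hour half-life would leave 6% of the excess, and a twelve-hour half-life would leave 40%. Only turnover over several days would hide most of the effect. The PBS makes the mixture less nourishing and could slow metabolism, but that is more likely to limit the size of the fall than to abolish it.

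We therefore expect treated overexpressing wells to show lower median porphyrin fluorescence than their own solvent-only wells, moving toward the empty-vector level. They may remain somewhat above it if stored porphyrin has not fully cleared, and we should not expect zero, because basal porphyrin and autofluorescence remain.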